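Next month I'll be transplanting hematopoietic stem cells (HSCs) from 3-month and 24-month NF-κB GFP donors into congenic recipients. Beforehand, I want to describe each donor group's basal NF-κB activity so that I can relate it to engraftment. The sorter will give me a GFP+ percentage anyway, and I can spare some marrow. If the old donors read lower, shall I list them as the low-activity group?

The natural first move is to label donors straight from the sorter display, but please don't. In one NF-κB GFP line, old HSCs are GFP+ less frequently than young ones, while endogenous signs of signaling, measured in separate assays, are elevated.

Reserve fresh cells for HSC Il6 mRNA, HSC surface IL-6R and TLR4, and phospho-p65 in the LSK stem and progenitor population. Use their overall pattern, because each is an imperfect proxy. During the donor sort, collect total HSCs, capture their GFP+ percentage, and test a portion for Il6 and several other NF-κB targets. If age pushes these in opposite directions, the percentage won't do as a label.

Why would it fall? Possibly faint, persistent signaling is missed while strongly activated cells differentiate out of the HSC gate. Alternatively, old HSCs may express the transgene poorly. LSK induction and colony replating are useful descriptions of the reporter, but cannot distinguish these accounts. Your decision doesn't depend on which is right, so classify the donors by their endogenous profile and proceed with the transplant.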